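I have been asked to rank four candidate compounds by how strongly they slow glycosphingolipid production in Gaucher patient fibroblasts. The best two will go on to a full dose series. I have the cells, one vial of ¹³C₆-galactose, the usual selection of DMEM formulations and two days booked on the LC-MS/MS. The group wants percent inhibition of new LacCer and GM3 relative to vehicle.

My ranking needs a strong vehicle signal, so I will add 2.5 mM tracer to regular DMEM with 25 mM glucose, without starvation. Cutting glucose ought to reduce tracer dilution, yet low-glucose and glucose-free media both reportedly label much worse, perhaps because synthesis slows. That evidence is thin; I can check with 24 hours at 0, 5 and 25 mM glucose, holding tracer constant. I will also sum M+6 and M+12. Galactose labels both hexoses through epimerization, even in high glucose, so M+6 alone would miss over two thirds of my product.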